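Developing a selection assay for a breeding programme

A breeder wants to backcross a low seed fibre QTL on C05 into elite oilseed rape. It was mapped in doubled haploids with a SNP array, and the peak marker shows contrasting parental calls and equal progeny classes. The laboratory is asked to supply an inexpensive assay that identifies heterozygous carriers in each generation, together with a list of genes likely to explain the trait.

Assay design begins with establishing which copies each parent carries. A convincing SNP can lie within a segment that one parent has lost, apparently because its probe reads the A homoeologue. If the donor lacks the segment, a C-specific version of that marker would make heterozygous carriers look like the elite parent. The first two steps matter most, because they reveal whether an ordinary SNP assay is suitable.

1. Arrange all markers, including those rejected for missing data, by physical position. Seek neighbours that fail jointly in one parent and the same half of the lines, even if a few between them work. Score this block as present or absent, and compare fibre content between the classes.

2. Amplify both homoeologues with common primers flanking diagnostic bases, and Sanger sequence each parent's product. Double peaks indicate both copies, while A-only peaks suggest loss of C.

3. Align about tenfold long-read coverage to a contiguous assembly, preferably from the intact parent, without secondary alignments. Divide regional depth by the chromosome mean. Expect about zero for C and two for A after replacement, or zero and one after simple deletion.

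4. For a replacement, split reads crossing the borders into 15-mers. Remove those common to both subgenomes, and locate each switch with the remainder. Verify both junctions by PCR and sequencing. Build the selection assay on one junction, and validate it on known heterozygotes.

5. Catalogue all lost, duplicated and interrupted genes, searching the sequence directly for unannotated homoeologues. Examine each copy's sequence and expression separately, since total expression may rise despite a loss. Assigning cause requires functional tests.

When neighbouring markers and both depths are normal, conventional allele comparison and SNP conversion are appropriate. Evidence for concealed replacements is limited, and their frequency is unknown, so each locus needs its own check.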